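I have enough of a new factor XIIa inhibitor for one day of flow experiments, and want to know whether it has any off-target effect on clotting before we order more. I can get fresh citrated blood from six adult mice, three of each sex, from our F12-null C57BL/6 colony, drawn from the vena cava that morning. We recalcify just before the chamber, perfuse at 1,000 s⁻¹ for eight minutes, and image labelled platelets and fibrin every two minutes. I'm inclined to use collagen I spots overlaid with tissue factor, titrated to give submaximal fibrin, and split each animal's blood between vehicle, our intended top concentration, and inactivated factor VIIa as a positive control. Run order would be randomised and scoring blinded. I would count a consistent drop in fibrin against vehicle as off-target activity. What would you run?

The F12-null blood is what makes this a clean test. With no factor XIIa to inhibit, a reproducible difference from vehicle has to come from something else. It also removes factor XII activation by tubing and handling as a source of drift through the day.

The main risk would be having too little clotting to inhibit. On collagen alone that would worry me, but your tissue factor starts coagulation independently of factor XII. Too much could mask a weak effect on factor Xa or thrombin, which the submaximal titration guards against, and inactivated factor VIIa will show whether fibrin can be reduced in each animal's blood. Imaging every two minutes should also reveal a substantial delay that an endpoint would miss.

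Sample ageing and differences between mice are unlikely to mislead you, since each animal is its own control and the order is randomised. Volume depends on your chamber, but a channel 50 by 500 µm uses only about 100 µL per run at this shear, so three runs fit within a vena cava draw at that scale. Wild-type blood would consume scarce compound while bringing the intended effect back in, and lower concentrations add little until the top one shows something.

I am less sure that you would detect inhibition of factor XIa, whose contribution here depends on thrombin feedback and may be small, and an effect on kallikrein would probably be invisible. That limits the breadth of a negative result, which would mean no appreciable effect on tissue factor-driven clotting in mouse blood at this concentration. For a decision about reordering, that is still useful.

I would run it as you have described. Count a consistent paired drop in fibrin as off-target activity, and if fibrin and platelets track vehicle while the positive control suppresses fibrin, order more.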